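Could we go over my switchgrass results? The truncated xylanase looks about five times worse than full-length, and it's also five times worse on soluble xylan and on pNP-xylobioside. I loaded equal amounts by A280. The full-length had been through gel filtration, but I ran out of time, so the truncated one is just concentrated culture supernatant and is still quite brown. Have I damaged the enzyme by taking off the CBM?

Probably not. You have most likely loaded less enzyme, because brown pigments and other secreted proteins inflate A280. Losing a CBM should barely affect pNP-xylobioside hydrolysis, so the same fivefold drop everywhere points to concentration.

1. Run both samples on SDS-PAGE with a dilution series of full-length, and estimate the truncated band, allowing for its smaller mass.

2. Purify the truncation the same way, then load equal moles using each protein's own extinction coefficient.

3. If time is short, match the preparations by pNP-xylobioside activity and repeat the switchgrass, with an empty-vector supernatant control. Any remaining gap suggests a CBM contribution, though your present ratios suggest little.

If the purified protein is still slow on pNP-xylobioside, check whether you cut too close to the catalytic domain and restore a few linker residues.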